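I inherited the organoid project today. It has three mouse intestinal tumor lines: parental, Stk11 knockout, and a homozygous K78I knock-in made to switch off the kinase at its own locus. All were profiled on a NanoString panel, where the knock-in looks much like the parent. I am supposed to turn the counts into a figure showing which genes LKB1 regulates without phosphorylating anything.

The edited residue is the ATP-binding lysine, and that substitution reportedly leaves LKB1 about 10% active. Putting it at the native locus does not make it inactive. This allele can support almost normal expression, and even anti-PD-1 sensitivity, while tumors grow like knockouts. My parental-looking counts may just mean that these genes need very little catalysis.

I need a D194A knock-in, which removes the magnesium-binding aspartate. I will confirm comparable protein, localization and partner binding, then blot phospho-SIK in all four lines. Diluting parental lysate into knockout lysate will tell me whether I can see below a tenth of normal signal.

For genes that clearly differ between parent and knockout, I will calculate (knock-in − knockout)/(parent − knockout) from log normalized counts. I expect D194A near zero, though that needs checking in organoids. Only genes restored by both alleles belong in the requested figure.

Until then, my legend will say "genes maintained by hypomorphic K78I" and explain that these lines cannot separate low activity from scaffolding.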